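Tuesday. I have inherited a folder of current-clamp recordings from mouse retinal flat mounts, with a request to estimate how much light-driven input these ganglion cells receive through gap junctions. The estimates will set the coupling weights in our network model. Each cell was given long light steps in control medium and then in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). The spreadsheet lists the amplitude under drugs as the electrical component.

These traces arise from whatever inputs the drugs spare, and that may include chemical synapses. If DNQX incompletely blocks GluK1 kainate receptors, OFF bipolar cells still supply some excitation in darkness. Light withdraws it, so the ganglion cell sits hyperpolarized and may burst at offset. My model would turn that into fictitious coupling.

First I'll measure the signed change from baseline over each step's last five seconds, using the lower envelope, and look at offsets separately. Negative values that barely depend on intensity are suspect.

Above all, I need new recordings with the drugs added in stages, ending with 1 μM ACET to block GluK1. Time-matched cells without ACET will control for wash-in. Leakage has been characterized in just one cell type and findings vary among labs, so I must test it here. Quiet array recordings wouldn't settle it, since they don't measure membrane voltage.

I'll fit weights only to what survives ACET, once tracer fills and melanopsin staining support a relayed origin.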